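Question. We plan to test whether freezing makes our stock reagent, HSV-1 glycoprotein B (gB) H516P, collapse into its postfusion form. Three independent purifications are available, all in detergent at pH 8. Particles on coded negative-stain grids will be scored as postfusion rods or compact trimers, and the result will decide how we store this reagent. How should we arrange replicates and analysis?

Model answer. Scorer bias is the obvious worry, but the grids are coded.

More subtly, the protein carries a mutation meant to forbid one shape, and such changes can disable anything else that relies on the same part. A mutation blocking self-association of the RNA-export protein Rev, for instance, also spoils its nuclear localization. H516P traps gB in an open, primed state, probably because closed prefusion gB needs a straight central helix just as postfusion gB does.

Here, however, primed and closed trimers both count as compact, and the conclusion concerns only this mutant's storage. Keep H516P. Split each purification into frozen and unfrozen portions, score several fields of each, and report the three paired differences in rod fraction, treating purifications as the replicates.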